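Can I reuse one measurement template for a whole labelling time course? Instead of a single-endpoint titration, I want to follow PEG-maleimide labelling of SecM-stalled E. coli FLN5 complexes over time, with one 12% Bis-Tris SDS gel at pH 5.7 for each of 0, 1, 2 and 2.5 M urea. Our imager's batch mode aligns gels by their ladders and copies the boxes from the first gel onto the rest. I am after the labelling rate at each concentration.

No, place the boxes lane by lane. Peptidyl-tRNA from these complexes runs lower after incubation in intermediate urea, despite the SDS. Aligning ladders cannot correct that, so a template from the zero-urea gel can clip bands and distort your rates. With one concentration per gel, you might never notice a dip.

Quench each time point, then digest a portion with RNase A and load it beside the undigested remainder. Digesting sooner could change folding, and digesting everything would merge tRNA-bound with released chains. Also run one gel with pairs from all four concentrations.

Check that the undigested bands sit above the digested ones. If they do not, digestion failed or the tRNA was already lost. Digestion makes migration uniform, so a drop confined to undigested lanes belongs to the tRNA and should not be read as protein cleavage or unfolding.

Practical experience is that the shift leaves the labelling measurement usable. Box both peptidyl-tRNA bands where they actually run, calculate labelled / (labelled + unlabelled), and fit that against time.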